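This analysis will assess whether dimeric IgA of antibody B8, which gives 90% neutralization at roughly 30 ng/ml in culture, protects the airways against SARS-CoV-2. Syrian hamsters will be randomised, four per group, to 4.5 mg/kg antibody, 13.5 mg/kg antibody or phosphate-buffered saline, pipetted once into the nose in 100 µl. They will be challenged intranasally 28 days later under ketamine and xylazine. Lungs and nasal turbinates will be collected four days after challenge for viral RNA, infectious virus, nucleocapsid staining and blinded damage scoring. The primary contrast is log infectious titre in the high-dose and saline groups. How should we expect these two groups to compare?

The 28 days between dosing and challenge govern how this contrast will be read. Antibody placed in the nose is not replenished. Much of it is swallowed or carried away in mucus within hours, and the portion of a 100 µl dose that reaches the lungs is likely to be cleared over hours to days. IgA also lacks the FcRn recycling that prolongs the life of IgG.

The dose does provide a large starting margin. A hamster of roughly 100 g receives about 1.35 mg, at 13.5 mg/ml, which is around 450,000 times the concentration giving 90% neutralization in culture. That is about 19 halvings, and would probably leave ample antibody for a challenge 12 hours later. To last 28 days, however, the half-life would have to be about a day and a half even with no initial drainage or dilution, and that would only just meet the culture threshold. Protection in animals generally needs considerably more. With an illustrative half-life of one day, which is generous for the nose, the concentration would end up several hundredfold below the threshold. A trace might persist in the deep lung, but it is unlikely to be protective. Tripling the dose buys fewer than two extra half-lives.

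We therefore expect similar infectious titres in the high-dose and saline groups, in both turbinates and lungs, with any residual effect too small to resolve with four animals each. Viral RNA, nucleocapsid staining and damage scores should be similar too. This result would indicate that a single dose does not protect for four weeks, and would leave open whether dimeric B8 protects while it is present.

To answer that question, the schedule should be amended so that antibody is given within about a day before challenge, with airway antibody measured in separate animals at the time of challenge.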